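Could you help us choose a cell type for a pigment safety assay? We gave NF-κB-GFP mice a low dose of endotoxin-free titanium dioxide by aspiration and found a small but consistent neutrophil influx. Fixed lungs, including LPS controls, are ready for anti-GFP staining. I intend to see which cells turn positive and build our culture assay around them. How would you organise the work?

Base your choice on qPCR of freshly purified lung populations. With a mild sterile exposure, every cell type may remain GFP-negative despite inflammation and excellent LPS staining, leaving you to reject the very cells you need. This can happen with carbon, probably through limited sensitivity. Whether your pigment behaves likewise is uncertain, so compare your slides with the transcripts.

1. Find the peak with a time course of whole-lung qPCR, lavage chemokines and neutrophil counts. Include 12 hours, as expression may fade within a day, and collect macrophages at 3 and 6 hours too.
2. Set up pigment, time-matched vehicle and LPS groups with at least four independent preparations each. Wild-type mice will do, and a pool counts once.
3. Lavage, perfuse and digest the lungs with dispase. Separate off the CD45-positive cells, deplete fibroblasts from the remainder, and verify type II cell purity with pro-surfactant protein C.
4. Sort the lavage macrophages or let them adhere for two hours. Otherwise, neutrophils can contribute misleading Tnf and Il1b.
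5. Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the average Ct of Actb and Hprt from each target Ct to obtain ΔCt. Report abundance as 2^(−ΔCt) and induction over the matching vehicle population as 2^(−ΔΔCt).
6. Choose cells in which several targets rise reproducibly, whatever their staining. Pigment uptake and high resting expression do not qualify. Cells that stay flat throughout but react to LPS have no detectable response.
7. Check that the induced genes agree with the lavage chemokines. An unexplained whole-lung signal suggests that you lost a population, and type I cells largely disappear during this isolation.

Keep macrophages as serious candidates, since they do respond to some materials, including silica. To claim NF-κB involvement you would need direct evidence such as DNA binding, and to name the initiating cell you would need depletion or a cell-specific knockout.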